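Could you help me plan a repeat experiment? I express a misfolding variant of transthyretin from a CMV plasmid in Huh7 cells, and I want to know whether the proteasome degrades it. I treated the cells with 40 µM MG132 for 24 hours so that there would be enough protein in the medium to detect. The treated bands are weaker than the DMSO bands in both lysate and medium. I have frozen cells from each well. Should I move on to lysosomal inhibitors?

Measure the transgene mRNA first. Long, high-dose MG132 can lower it even under CMV, and the lost synthesis can outweigh any protein you rescue. This is documented only narrowly, and CMV expression rises in some systems, so test your own cells.

1. Run construct-specific RT-qPCR on the frozen samples, with DNase and controls without reverse transcriptase. Check reference stability at equal RNA input, and calculate 2^(−ΔΔCt). If the transcript also fell, your blot neither establishes nor excludes proteasomal degradation.
2. Pilot 1–10 µM for 2–8 hours against DMSO. Keep the mildest treatment that accumulates polyubiquitin while preserving viability and transcript. Concentrate the medium instead of extending exposure.
3. Blot lysate, medium and insoluble pellet, with matching mRNA measurements, since protein may simply have moved.
4. Test an unrelated reporter in the same vector. If its mRNA falls too, suspect a promoter-level or global effect.
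5. Run a short chase with MG132 and, separately, epoxomicin. Slower loss from cells plus medium with both drugs in viable cultures supports proteasomal degradation.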